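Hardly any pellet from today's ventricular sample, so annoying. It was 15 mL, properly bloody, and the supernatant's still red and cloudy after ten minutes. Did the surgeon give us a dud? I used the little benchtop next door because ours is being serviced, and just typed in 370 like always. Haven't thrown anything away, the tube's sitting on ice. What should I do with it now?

Spin it again, as the cells are probably still in suspension. That benchtop was most likely set to rpm, and 370 rpm gives only about 15 to 25 g. Red, cloudy fluid suggests unpelleted cells, so I wouldn't blame the sample.

- Switch the display to rcf or g and spin the whole tube, balanced, at 370 g for 10 minutes. If it only takes rpm, that's about 1,800 for a 10 cm rotor radius or 1,500 for 15 cm.
- Expect a substantial red pellet and clearer fluid. Clear red or yellow supernatant is just pigment from the bleed.
- Transfer the supernatant to a sterile tube and keep it until you've counted, then continue your usual red cell removal and plating today. An hour or two on ice is generally tolerated.

If it's still cloudy, or the first spin really was at 370 g, put a drop on a haemocytometer. If you see intact cells, dilute with an equal volume of cold PBS across two tubes and spin at 400 to 500 g for 10 minutes. Mostly ghosts and debris would suggest old, lysed blood, but plate whatever pellet you get, since progenitors may still be there.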